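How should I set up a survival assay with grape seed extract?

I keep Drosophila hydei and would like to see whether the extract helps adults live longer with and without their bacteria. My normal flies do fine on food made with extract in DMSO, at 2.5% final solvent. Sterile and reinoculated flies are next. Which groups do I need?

Solvent tolerance can depend on gut microbes, and 2.5% DMSO can kill germ-free adults that normal flies would outlast. Those deaths could bury your extract's benefit, and an extra control cannot recover it.

Drop to 0.25% for everyone, using a completely dissolved 400× stock. The evidence comes from one fly strain, so pilot this in sterile D. hydei first. Then give normal, sterile and reinoculated flies three diets each: plain, solvent only and extract. Reinoculation may not restore tolerance. If solvent alone costs survival anywhere, reduce it and repeat. Otherwise, judge the extract against each group's solvent-only flies.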